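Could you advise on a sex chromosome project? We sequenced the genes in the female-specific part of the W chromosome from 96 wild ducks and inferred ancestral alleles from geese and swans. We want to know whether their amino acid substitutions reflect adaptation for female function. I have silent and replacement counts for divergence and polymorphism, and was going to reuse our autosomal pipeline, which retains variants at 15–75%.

The female-specific W never recombines. Any sweep can therefore fix slightly deleterious replacements along with it, and your pipeline discards the near-fixed variants that expose this. Decay could pass for adaptation.

1. Bin unfixed derived variants as low (<15%), medium (15–75%) or high (>75%). For each bin, find R = replacement/(silent + 1).
2. Multiply each carrier count i by the number of variants having that count. Average within bins, zeros included, to obtain WA (replacement) and WS (silent).
3. Compute D1 = R(low) − R(medium), D2 = WA(medium) − WA(high) and D3 = 2WA(high) − WA(medium) − WS(high) × R(all). Bootstrap entire haplotypes.
4. Report a = replacement divergence − silent divergence × R, for medium alone and for medium plus high.

Prefer the wider window when D1 is convincingly positive and the medium estimate exceeds zero. Prefer medium when D1 is about zero, D2 negative and D3 positive, which signals clonal interference. Regardless of D1, strongly negative D2 without positive D3 signals background selection, so consider asymptotic McDonald–Kreitman extrapolation.

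These rules rest on constant-size simulations, and W variation is often sparse, so inspect your intervals before choosing.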